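How can a plant carry active extra copies of a gene and show no extra transcript? In Arabidopsis engineered to make more thiamin, the native copies are probably turned down as the added ones work. An assay that counts both reads nearly normal, and a productive line looks silenced. When one measurement adds opposing contributions, its size says little about theirs.

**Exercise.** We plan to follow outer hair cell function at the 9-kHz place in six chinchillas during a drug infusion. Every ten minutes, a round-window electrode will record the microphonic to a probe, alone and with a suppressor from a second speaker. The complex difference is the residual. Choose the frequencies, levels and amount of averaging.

**Solution.** The electrode is as indiscriminate as the transcript assay, and currents of opposite phase correspond to the rising and falling transcripts. Such currents lie side by side at the probe's traveling-wave peak, exactly where a suppressor of similar frequency acts. Little survives their addition, and a drug-induced decline could disappear into noise.

The botanist can design an assay for one contribution. We must instead move the suppression to the basal side of the peak, where currents nearly agree in phase. The benefit has to be known from measurement: for a 4-kHz probe, the residual is about 18 dB below the probe-alone response with a neighboring suppressor, but about 8 dB below with one an octave higher.

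That larger residual belongs to the suppressor's place, so use a 9-kHz suppressor at 55 dB SPL and a 4.3-kHz probe at 30 dB SPL. For a residual D dB down, matching the probe-alone signal-to-noise ratio takes 2 × 10^(D/10) times the averages per condition. Budget about 13 times, and refine this in a pilot.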